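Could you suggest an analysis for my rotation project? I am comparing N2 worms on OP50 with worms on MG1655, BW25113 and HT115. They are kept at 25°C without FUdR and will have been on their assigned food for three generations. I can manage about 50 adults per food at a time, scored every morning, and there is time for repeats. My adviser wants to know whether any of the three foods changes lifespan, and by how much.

The customary analysis is a logrank test, but it works best when the mortality ratio stays constant with age. At 25°C, expect more deaths on OP50 before roughly day 10, with its survivors lasting as long as the others or slightly longer. Those late deaths dilute the early signal, so logrank can miss a mean difference of about 15%.

1. Before scoring, record the generalized Wilcoxon test as primary. This is the choice that matters most. It computes Z = Σw(O−E)/√(Σw²V), where O−E is one group's observed minus expected deaths at each death time and V is its variance. Setting w to pooled survival emphasizes early deaths, whereas logrank uses w = 1.

2. Run all four foods together in independent trials, ideally five or more. Record lost worms as censored.

3. Compare each food with OP50 using R's survival package, then correct the three p-values, for example by Holm's method:

   `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)`

4. Repeat with `rho = 0` and report that logrank result too. It is better for proportional or later effects, which some diets produce, but never choose between tests by their p-values.

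5. Answer "how much" with the difference in Kaplan-Meier mean lifespan and its confidence interval. Add the age at 75% mortality. Do not turn a logrank p-value or hazard ratio into a claim that the effect must be small.

6. Calculate daily mortality as −ln(1 − deaths/number at risk), average across trials, and plot it against age on a log scale. Parallel lines mean proportional hazards, while an early gap that closes supports an early effect. Check that it recurs, since the evidence for this pattern comes from one laboratory.

If an early benefit holds up, tell your adviser that the food reduces early mortality. That does not show it slows aging.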